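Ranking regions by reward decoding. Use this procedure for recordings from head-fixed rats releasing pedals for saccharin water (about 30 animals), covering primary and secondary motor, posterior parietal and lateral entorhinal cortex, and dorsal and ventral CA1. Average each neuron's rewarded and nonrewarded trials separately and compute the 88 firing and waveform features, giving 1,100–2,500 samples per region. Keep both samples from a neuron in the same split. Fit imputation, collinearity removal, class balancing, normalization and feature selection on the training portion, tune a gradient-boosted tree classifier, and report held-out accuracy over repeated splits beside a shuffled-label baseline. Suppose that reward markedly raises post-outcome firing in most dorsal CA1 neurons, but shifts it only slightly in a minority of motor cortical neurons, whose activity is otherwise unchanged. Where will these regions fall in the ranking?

Dorsal CA1 will rank well above the motor cortices. Its held-out accuracy should clearly exceed the shuffled-label baseline, while primary and secondary motor cortex should sit at or modestly above chance, which is about 50% with balanced classes. The supposition does not fix the order of the two motor areas or the positions of the other three regions.

The classifier sees one neuron's average at a time and must decide which outcome produced it, using a rule learned from other neurons. Accuracy therefore depends on how many neurons change, how large the change is, and whether it has a consistent form. Dorsal CA1 is favoured on all three counts. Most rewarded averages will carry a marked post-outcome rise, so a rule learned from the training neurons will transfer to new ones. Differences in baseline rate will cause some errors, but trees can combine features to accommodate much of that variation.

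In motor cortex, most neurons supply two essentially indistinguishable samples, which can only be classified at chance. As a rough illustration, if a fifth of the neurons responded and were all classified perfectly, overall accuracy would be about 60%. Slight shifts will yield less than that.

Could the classifier score well simply by recognizing individual neurons from their waveforms? That would not help here. Each neuron contributes one sample to each class, so its identity says nothing about the label, and keeping the pair together means that test neurons are always new. Fitting the preprocessing on the training portion also keeps test information out of the model. The roughly twofold range in sample number may affect precision and shift accuracy a little, but it is too small to reverse so strong a contrast.

The ranking will correctly show that reward outcome is more readily decoded from a typical dorsal CA1 neuron than from a typical motor cortical neuron.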